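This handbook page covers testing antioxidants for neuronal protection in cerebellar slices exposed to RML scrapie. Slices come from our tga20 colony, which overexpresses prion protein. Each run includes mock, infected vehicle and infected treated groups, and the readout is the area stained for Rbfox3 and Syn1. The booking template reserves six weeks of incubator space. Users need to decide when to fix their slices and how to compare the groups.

1. Check the genotype, because it sets the timetable. Wild-type slices can follow the living animal's slow course, with RML load levelling off near week 11 and neuronal loss appearing around week 20. They need comparisons on days 140–168. Our slices overexpress prion protein and degenerate much sooner, so the usual six-week endpoint applies.

2. Keep the standard booking and fix all groups on day 42. Extra months would consume compound and risk losing cultures without being needed to reveal damage.

3. Change the medium three times a week, matching the vehicle across groups so that solvent effects cannot pass for protection.

4. Measure Rbfox3 and Syn1 area in confocal projections of the granule layer. Average three fields per slice, since fields from one slice are not independent.

5. Confirm that infected vehicle slices have lost signal relative to age-matched mocks, because protection can be judged only where there is damage. Then compare treated slices with infected vehicle slices as usual.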